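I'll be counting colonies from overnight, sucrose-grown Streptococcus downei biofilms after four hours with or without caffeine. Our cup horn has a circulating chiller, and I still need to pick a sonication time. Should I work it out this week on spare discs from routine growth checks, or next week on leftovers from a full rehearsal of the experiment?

Heating is the usual worry, but your chiller should handle it. The real difference is whether you test separation under the conditions in which you'll count. If those conditions make units cohere, many will register as one. Silica nanoparticles, for example, can pass a dispersion test in serum-free liquid and still form uncountable clumps on cells.

Your routine discs could be similarly reassuring. In S. mutans, caffeine can make a biofilm withstand sonication within four hours, apparently by inducing a matrix-binding lectin. Your species may or may not follow suit, but if it does, each leftover aggregate will give one colony and exaggerate the kill.

Wait for the rehearsal, which includes treated discs. Run both groups through 4, 8, 12 and 16 ten-second cycles, and look for aggregates in at least three fields per sample. Pick the shortest time that disperses the tougher group, confirm that control viability holds, and use that time for every disc.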